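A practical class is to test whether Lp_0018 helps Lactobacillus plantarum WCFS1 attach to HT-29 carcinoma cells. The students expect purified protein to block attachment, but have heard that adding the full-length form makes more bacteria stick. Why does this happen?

1. Does the protein itself link bacteria to cells?

Yes. It binds both and bridges them, raising adhesion about ten- to thirtyfold at 10 µg/ml.

2. What holds each side?

Bacterial binding requires the N-terminal region. On the host side, heparan sulfate is the likeliest anchor.

3. What should the class add?

The substrate-binding domain alone neither binds bacteria nor boosts attachment. It inhibits partially on most carcinoma lines, though sometimes not at all. Use that domain as competitor, beside full-length protein and albumin, each at 10 µg/ml.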